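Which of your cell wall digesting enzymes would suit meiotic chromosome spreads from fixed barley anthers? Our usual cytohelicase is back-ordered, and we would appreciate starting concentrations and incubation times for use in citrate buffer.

I can't speak for a supplier's range, but I'd use 1% cellulase Onozuka R-10 with 1% pectolyase Y-23 (both w/v) in 10 mM citrate buffer, pH 4.5. That pair often suffices for barley. Cytohelicase mainly contributes callose digestion, so if meiocytes stay encased, add about 1% snailase, a similar snail gut preparation. Driselase at 0.5 to 1% is another option, provided you spin out the insoluble material.

For anthers fixed in 3:1 ethanol and acetic acid, start as follows:

1. Stage one anther per floret in acetocarmine and keep the other two, which will be closely synchronised.
2. Wash three times for 5 minutes in buffer, since residual fixative inhibits digestion.
3. Cut the anther tips to let the enzymes in, and digest in 50 to 100 µl at 37°C. Compare 30, 60 and 90 minutes on the first run.
4. Stop with ice-cold buffer, then tease out the meiocytes on a slide.
5. Stir in 15 to 20 µl of 60% acetic acid for about a minute at 45°C, rinse with cold fixative, air dry and stain with DAPI.

Clumped cells need longer digestion, while a cytoplasmic haze usually needs longer in acetic acid. If chromosomes look ragged or cells vanish, halve the pectolyase. Freeze the mix in single-use aliquots so that your timing stays reproducible.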